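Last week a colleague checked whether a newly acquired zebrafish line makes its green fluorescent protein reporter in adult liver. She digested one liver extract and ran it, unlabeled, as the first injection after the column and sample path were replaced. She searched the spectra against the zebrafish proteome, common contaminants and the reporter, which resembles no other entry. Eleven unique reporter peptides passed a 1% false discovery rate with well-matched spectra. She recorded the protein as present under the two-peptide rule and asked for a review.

Her call stands. Counting unique peptides can mislead when the target belongs to a family of similar proteins, because samples lacking its gene may still yield several, possibly through misassignment from relatives or carryover. In that setting, a reviewer would compare coverage of the distinguishable sequence and the abundance of those peptides across samples. This reporter, however, has no relative in the fish, and no earlier sample had passed through the system. Eleven well-matched peptides are ample evidence, so she should report the protein as present and move on.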